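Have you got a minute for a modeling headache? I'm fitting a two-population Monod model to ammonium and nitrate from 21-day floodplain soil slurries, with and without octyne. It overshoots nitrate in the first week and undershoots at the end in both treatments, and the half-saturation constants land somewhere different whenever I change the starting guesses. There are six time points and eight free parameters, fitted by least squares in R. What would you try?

I'd first let the populations grow, and then fit fewer parameters. Too much nitrate early and too little late means the real process accelerates more than your model does, and seeing it in both treatments points to shared growth or a lag. If biomass is fixed, add growth. If it already grows, check whether the starting biomass is set too high or the growth rate capped too low, then try one shared lag of a few days.

The wandering half-saturation constants mean the data can't identify them. They only influence the curve when ammonium falls near their values, which six time points can easily miss. Fix them at literature values for soil archaea and bacteria, checking whether those refer to free ammonia or total ammonium, and vary them tenfold to see whether your conclusions change. Starting biomass, yield and maximum specific rate also trade off, so fit just an initial oxidation rate and a growth rate for each population. That leaves four parameters, or five with the lag.

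Fit both treatments together, sharing the archaeal parameters and initially setting bacterial activity to zero under octyne. Log-transform the parameters, use individual replicates, and weight ammonium and nitrate by their measurement errors. In R, deSolve with minpack.lm works well. Run 50 to 100 scattered starts, then profile the likelihood or use collin in FME to see what remains poorly constrained. Keep the lag only if it removes the residual pattern and improves AICc.

Before refitting, plot ammonium plus nitrate over time. A rising total calls for a mineralization term, which could also explain the late undershoot. A dip followed by recovery suggests temporary nitrite accumulation, so measure it in stored extracts if you can and fit nitrite plus nitrate.

Octyne usually works in soil, but any bacteria that escape it will be fitted as archaea. If the octyne curve still fits poorly or needs implausibly fast archaeal growth, check whether bacterial amoA rose in those bottles. If so, add the gene counts to the fit and estimate the fraction of bacterial activity remaining.

If the fit still wanders, report initial rates and exponential growth constants from the period before ammonium runs low. The half-saturation constants are better measured separately, in short assays at six to eight ammonium concentrations.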